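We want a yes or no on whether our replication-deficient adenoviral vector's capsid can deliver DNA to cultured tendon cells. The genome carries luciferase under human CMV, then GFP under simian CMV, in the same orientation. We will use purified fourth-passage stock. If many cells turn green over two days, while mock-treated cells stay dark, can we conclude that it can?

Your layout invites deletion, since related sequences in tandem can recombine and lose the DNA between them, probably at short conserved patches. Human and simian CMV, just 61% or so identical, can shed almost all of the intervening gene within three passages. Anyone needing reliable luciferase delivery should pair CMV with an unrelated promoter such as EF1α.

Your question, though, rests on GFP, which lies downstream and survives the deletion. Intact and shortened genomes travel in the same capsid, so newly made GFP from either demonstrates delivery. Run the experiment as planned, and read green cells as a yes.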